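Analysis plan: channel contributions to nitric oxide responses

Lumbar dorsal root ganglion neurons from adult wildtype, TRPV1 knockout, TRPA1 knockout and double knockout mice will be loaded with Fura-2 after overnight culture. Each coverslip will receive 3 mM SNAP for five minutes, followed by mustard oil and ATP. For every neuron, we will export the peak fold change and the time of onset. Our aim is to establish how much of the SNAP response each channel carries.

A response missing from a knockout need not have been carried by the deleted channel. TRPV1 deletion can reduce slow, TRPA1-mediated SNAP responses to background while leaving mustard oil effective. Simple subtraction would credit those responses to TRPV1.

We will threshold fold changes at the first histogram trough beyond background and separate onsets at roughly one minute, subject to our observed latencies. Components will be assigned in wildtype cells using 1 µM BCTC or 100 µM AP-18, started three minutes early.

The primary contrast will be TRPV1 deletion versus blockade. Slow responses that survive effective BCTC treatment but disappear with deletion will be read as suggesting impaired TRPA1. We will then test for recovery after ten minutes in 100 µM forskolin plus 50 µM m-3M3FBS, against untreated cells of matching genotype. Sensitized double knockouts must remain at background and respond to ATP.

This dependence is sparsely documented, and other agonists give mixed results, with lidocaine and hemin responses largely persisting. A pilot will therefore check both responder frequency and amplitude in every genotype.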